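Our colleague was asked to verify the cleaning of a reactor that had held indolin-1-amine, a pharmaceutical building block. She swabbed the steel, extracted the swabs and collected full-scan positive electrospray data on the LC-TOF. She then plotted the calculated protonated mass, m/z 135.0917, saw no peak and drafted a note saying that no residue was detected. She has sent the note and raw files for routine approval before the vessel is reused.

The note should wait, because the search may have missed the residue's strongest ion. N-aminoindolines can shed two hydrogens during analysis. The close relative indapamide impurity C is best sought as [M+H−2H]⁺ at m/z 147.0917, with its [M+H]⁺ at 149.1073 offering only weak support.

Subtracting 2.01565 from her target gives 133.0760. She should reprocess the files at both 133.0760 and 135.0917, using separate windows of roughly ±0.003 Da. One relative is too little to predict which will dominate, so both count equally for now. A fresh standard scanned at low collision energy, followed by spiked swab extracts, will show which gives dependable signal above noise at the cleaning limit. She should also confirm that the response and ion ratio are steady across levels and through the batch.

Any peak at 133.0760 must match the standard's retention time. Residue exposed to air may have become indol-1-amine, whose protonated form is indistinguishable by exact mass. If both traces are empty, she should check 131.0604 for further oxidation before resubmitting.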